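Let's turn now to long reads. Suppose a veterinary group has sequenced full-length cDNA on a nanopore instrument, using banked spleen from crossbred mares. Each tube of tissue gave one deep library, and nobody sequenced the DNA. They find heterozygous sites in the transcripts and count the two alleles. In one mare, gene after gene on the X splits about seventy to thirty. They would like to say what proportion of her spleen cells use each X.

These counts come from grinding up tissue and sampling RNA from everything in the tube. Unequal use of the two X chromosomes can tilt them, but so could another animal's cells. Mix a heterozygote equally with a homozygote, and that site reads 0.75 with no skew at all. Longer reads don't change that arithmetic, and neither does filtering for reference bias.

So ask the same library about chromosomes that don't undergo inactivation. Pick the two autosomes closest to the X in size, and call and filter their variants exactly as you did for the X. Fold each reference fraction r into x = max(r, 1 − r). With ten or more SNPs per chromosome, fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, with μ from 0.5 to 1.

If either autosome reaches 0.60, drop the mare, however tidy her X looks. If both stay below, you may say roughly seventy percent of cells. That cutoff is empirical, so verify that ordinary autosomes give 0.50–0.60 on your instrument.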